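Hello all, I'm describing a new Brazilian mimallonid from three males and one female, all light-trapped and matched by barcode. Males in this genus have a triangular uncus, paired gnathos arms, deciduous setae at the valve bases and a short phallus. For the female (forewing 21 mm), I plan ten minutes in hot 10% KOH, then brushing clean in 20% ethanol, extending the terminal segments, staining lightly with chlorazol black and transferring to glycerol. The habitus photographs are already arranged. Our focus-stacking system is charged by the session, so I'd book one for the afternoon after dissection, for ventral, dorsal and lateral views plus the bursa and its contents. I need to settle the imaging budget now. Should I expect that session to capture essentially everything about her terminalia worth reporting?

Ten minutes in hot KOH is ordinary treatment for a moth this size, so I don't expect to lose sclerites or the cuticle of the bursa. Light chlorazol black should reveal membranes, and glycerol leaves everything free to turn for three views. A spermatophore may partly dissolve, but it is unlikely to carry much of the description. For her own cuticular anatomy, one session looks sufficient.

But she flew to a light as a wild adult, so she may well have mated. If so, her terminalia were clasped between valves whose bases carry setae that detach. Those setae would have been pressed against the area around her ostium, and some could still be lodged there, perhaps as a patch or covering. I can't know that they transfer, but if they do, their presence and arrangement would be worth reporting, both as a clue to their function and as modest support for the barcode association.

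What would happen to them next? Hot alkali would loosen any secretion holding them, and the brush would sweep them away with the ordinary scales. Setae inside the bursa should survive for the afternoon session, but external ones could look like dirt and be gone before it starts. Habitus photographs are unlikely to resolve that area, and there is no second female. Even setae recovered from the dish would have lost their position.

So I would not count on that session capturing everything. I'm confident about the cleared anatomy, but there is a real risk of erasing evidence of mating, and checking takes minutes. I'd budget for the one stacking session, and before any KOH, examine and photograph the intact abdominal tip ventrally and laterally through an ordinary stereomicroscope, comparing any adhering setae with those of the males. If a deposit is there, I'd hold the dissection until it has been stacked in place, ideally during the habitus shoot already arranged.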